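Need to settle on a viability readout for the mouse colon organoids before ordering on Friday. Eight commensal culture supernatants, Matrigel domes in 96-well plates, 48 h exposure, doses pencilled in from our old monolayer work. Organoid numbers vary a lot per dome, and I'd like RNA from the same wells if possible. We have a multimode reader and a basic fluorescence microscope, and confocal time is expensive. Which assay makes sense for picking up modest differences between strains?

I'd order a resazurin reagent such as PrestoBlue or alamarBlue. It's non-destructive, so you can read each dome before and after treatment, correcting for organoid number, and then extract RNA.

Add it at 10% in medium for one to two hours, read fluorescence at about 560/590 nm, wash with warm medium and dose. At 48 hours, wash off the supernatants, which can affect dye reduction, and repeat with identical timing. Subtract cell-free Matrigel blanks, then compare each well's after/before ratio with matched uninoculated broth controls.

For modest differences, use five or six domes per condition and three independent runs, seeding evenly sized fragments and avoiding edge wells. Pilot the doses with neutralised supernatants and a staurosporine kill control, since monolayer sensitivity may not transfer. Broth toxicity could hide strain differences, so also titrate plain broth (to well below 1% if it's MRS) and keep to doses where it leaves about 90% of the untreated signal at 48 hours. Check signal linearity and RNA yield on that plate too, as you may need to pool two or three domes in TRIzol.

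Resazurin measures metabolism, which butyrate can shift, so confirm hits with Hoechst/PI on your basic microscope. If the signal proves too weak, CellTiter-Glo 3D is more sensitive, but it lyses the organoids, so you'd need baseline brightfield images for normalisation and sister wells for RNA.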